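# Setting dNTPs for inversion probe capture of bisulfite-converted DNA

When Stoffel fragment and Ampligase fill and close inversion probes across gaps of about 100 bases in bisulfite-converted DNA, more dNTP can mean a smaller share of useful reads. At 5–50 nM, up to about 60% of reads contain an insert. At 500 nM, generally fewer do, and sometimes none. Results differ between labs, so check this on your own material.

The cause is not established. Extra dNTP might impair correct capture, or it might just add short, empty circles that dominate PCR, in which case size selection could also help.

Start with 100 ng of converted DNA and 25 pM of each probe in 16 µL of 0.85× Ampligase buffer. Heat for 3 minutes at 98 °C and 30 minutes at 85 °C, then hybridize for an hour at 54 °C and an hour at 50 °C. Add preheated mix to reach 25 µL with 50 nM dNTPs, and fill for 16 hours at 50 °C. Workable amounts for the other components are 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Clean with 1.8× AMPure beads, then digest linear DNA with exonucleases I and III before PCR.

Low dNTP alone is not enough. A two-hour fill, 10 ng of DNA, or capture at 57–60 °C each cuts the best insert fraction by more than half. Lower is not always better either: at 50 °C, 50 nM can cover more targets than 5 nM.

Empty circles also contribute to library concentration, so judge conditions by sequencing. Count reads with under five bases between the arms as empty.

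To check, sequence duplicate captures at 5, 50 and 500 nM and your usual level. Compare insert fraction, unique on-target molecules and coverage at equal depth.

- If low dNTP wins, use it.
- If higher does as well, keep it.
- If only insert fraction improves, try size selection.
- If all are poor, redesign probes.
- If you cannot check, use 50 nM.

Whether the effect extends to other polymerases, unconverted DNA or micromolar dNTPs is not established. Keep a protocol that already works for you.

Even under the best conditions, about half of an unbalanced panel may fall short of 20 reads per target, and losses can otherwise be much greater. Use capture if you can tolerate missing targets or invest in substantial optimization. Otherwise, for up to about 150 CpGs, and especially with little DNA, try multiplex amplicon sequencing.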